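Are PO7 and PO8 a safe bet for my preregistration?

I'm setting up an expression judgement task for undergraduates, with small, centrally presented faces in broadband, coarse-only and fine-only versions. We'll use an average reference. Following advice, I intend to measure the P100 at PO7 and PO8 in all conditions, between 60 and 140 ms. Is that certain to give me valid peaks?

Fine-only (high-pass) faces like yours can evoke a negative peak at O1, O2 and Oz while the lateral sites stay positive. That makes your pair the right plan, since an occipital maximum might not be a P100 at all. It isn't a guarantee, because results vary from lab to lab, so preregister a check as well.

Before scoring, plot all five channels through the N170, with a separate trace for each image version. A collapsed trace can hide a reversed condition. You need a clear positive peak before the N170 at PO7 and PO8 in every version. Don't reject one for being unexpectedly early, late, small or large, as labs disagree on how the high-pass response ranks.

Also let your window grow. If any peak reaches its edge, widen it for all conditions, beyond 140 ms where necessary.

Keep PO7 and PO8, leave reversed occipital channels out of the average, and register the rule that a condition without a positive peak gets no P100 score.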